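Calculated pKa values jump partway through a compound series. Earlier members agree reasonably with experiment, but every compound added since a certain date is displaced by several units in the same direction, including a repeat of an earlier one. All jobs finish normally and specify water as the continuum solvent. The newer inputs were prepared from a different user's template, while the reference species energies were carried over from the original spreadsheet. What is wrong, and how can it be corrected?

Most likely the new template uses different solvation settings, so you are subtracting reference energies calculated with one model from compound energies calculated with another. Specifying water does not fix the method, cavity radii or nonelectrostatic terms, and ions are very sensitive to the cavity. One pKa unit is only 1.36 kcal/mol at 25 °C.

Your repeated compound is the quickest test. Compare its old and new output files, which reveal defaults that the inputs omit. Then run gas-phase and solution single points on its acid and base with both templates, using the old geometries.

- If only the solution energies differ, the solvent treatment is responsible. Look for SMD versus IEF-PCM or CPCM, different radii or scaling, and extra settings at the end of the input. A different program version can also change the defaults.
- If the gas-phase energies differ too, check the functional and basis set, especially diffuse functions, which matter greatly for anions.
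- If both match, check the thermal corrections and which energy was copied into the spreadsheet. Using electronic energies in place of Gibbs energies can shift a pKa by several units, whereas one missing standard-state correction gives about 1.4.

The cheapest correction is to rerun the newer compounds with the original settings. First confirm that the repeat returns to its earlier value, within about 0.1 unit for the same conformer. Single points are enough if only the final energy step changed, but repeat the optimizations and frequencies if those were affected too.

If you prefer the new method, or cannot recover the old one, recalculate the whole series and every reference species with it, including water and hydronium if used. Updating only the references may remove most of the jump, but cavity effects vary between compounds, so the two batches would still not be strictly comparable.

Afterward, keep one shared template and record the method, radii and program version beside every spreadsheet energy.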